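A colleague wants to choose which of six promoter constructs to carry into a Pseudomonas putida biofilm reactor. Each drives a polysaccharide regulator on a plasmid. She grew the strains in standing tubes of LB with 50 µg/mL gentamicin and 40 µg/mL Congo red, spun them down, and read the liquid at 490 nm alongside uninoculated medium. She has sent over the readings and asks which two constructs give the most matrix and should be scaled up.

The shortlist should wait for a repeat without gentamicin in the dye medium. Gentamicin can precipitate Congo red, and the precipitate spins down with the cells, where it counts as matrix binding. Her uninoculated tube cannot reliably rescue the ranking, because less soluble dye remains to measure and each strain may alter how much precipitates. The evidence is qualitative, but she can check by incubating and spinning sterile dye medium with and without the drug, looking for a red pellet or lower absorbance.

She should keep selection in the overnights, resuspend the cells in antibiotic-free LB, and start all strains, including an empty vector, at OD600 0.05. Every assay culture and control must omit gentamicin. After incubation and centrifugation, percent bound is 100 × [1 − (S − B)/C], using the supernatant absorbances of the sample (S), dye-free culture (B), and sterile dye medium (C).

Before choosing two constructs, she should normalize for any growth differences and compare endpoint colony counts with and without gentamicin, since plasmid loss could make a strong promoter look weak.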